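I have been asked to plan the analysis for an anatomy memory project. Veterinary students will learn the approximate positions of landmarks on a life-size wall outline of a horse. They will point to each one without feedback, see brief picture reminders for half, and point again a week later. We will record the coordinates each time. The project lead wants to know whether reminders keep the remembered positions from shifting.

A quick result based on distance from the true landmarks could say that reminders do nothing even if they hold answers in place. Subtracting the starting error would not rescue it. A student could point 3 cm above a landmark at first and 3 cm below it later, and I would record no change for a 6 cm shift.

What can I rely on? With approximately learned screen positions and a one-day delay, young adults land closer to their own uncorrected answer than to the truth about three quarters of the time. A wall outline and a week's delay go beyond that, so I need to find out whether our students also return to their own answers.

First I'll drop wild opening guesses, since they give me nothing meaningful to measure from. I'll match reminded and unreminded landmarks on initial error. I also need to confirm that no class will show the correct positions during the week. If one does, I'll score from the true landmarks, because moving toward them would be learning.

For each final response, I'll compute two distances using √(Δx² + Δy²). One is drift, measured from that student's first response. The other is error, measured from the real landmark.

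Next, with the conditions pooled, I'll set each student's mean drift against their mean error. If most have clearly less drift, the personal offsets have lasted and drift becomes my stability measure. If not, error stays primary, with drift still reported, because guessing after a week could bury real offsets.

I won't describe low drift as preserved original learning. One untested possibility is that students simply learn the answer they gave at the first test. And future vets need to be right, so accuracy must appear regardless. I'll write down this decision rule now, settle the primary score, and only then compare conditions.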